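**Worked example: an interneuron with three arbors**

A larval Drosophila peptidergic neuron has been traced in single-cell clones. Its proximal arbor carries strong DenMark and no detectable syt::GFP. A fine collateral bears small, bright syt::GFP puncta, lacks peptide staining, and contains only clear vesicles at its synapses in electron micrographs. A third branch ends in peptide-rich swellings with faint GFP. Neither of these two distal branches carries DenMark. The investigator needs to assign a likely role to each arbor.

Before interpreting an unlabeled branch, consider which vesicles the reporter detects in that cell. In some peptidergic neurons, syt::GFP largely mirrors the peptide stain because it appears to accompany dense-core vesicles. Its brightness then says little about its sensitivity to small clear-vesicle synapses, and an apparently pure dendrite needs checking with nsyb::GFP and electron microscopy.

Here the collateral removes that concern. The reporter brightly marks small, peptide-free sites known to contain clear vesicles, while the peptide stores are only faintly labeled. It is plainly detecting the classical transmitter pool, so the conventional reading applies.

Score the proximal arbor as input, because it has the dendritic marker and lacks a reporter that reveals small synapses in this very neuron. Score the collateral as synaptic output. Score the swellings as probable peptide output, which need not occur at synapses. Use the same imaging settings across all three regions, and disregard any weak, continuous fluorescence in the primary neurite as probable transport. These assignments require no additional reporter.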